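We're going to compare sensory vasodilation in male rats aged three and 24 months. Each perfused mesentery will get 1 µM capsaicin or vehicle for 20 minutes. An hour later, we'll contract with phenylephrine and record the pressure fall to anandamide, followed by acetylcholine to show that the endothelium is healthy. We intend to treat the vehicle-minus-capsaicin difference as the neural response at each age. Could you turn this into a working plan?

First establish whether that difference could include endothelial nitric oxide (NO). In this bed, capsaicin releases calcitonin gene-related peptide (CGRP) from sensory nerves, leaving almost no acetylcholine-evoked NO an hour later. A prostanoid takes over, so your endothelial control can look healthy. An age difference in NO-dependent dilation could then be mistaken for aging of the nerves.

1. At each age, prepare extra capsaicin and time-matched vehicle beds, to be tested when you would give anandamide.
2. Perfuse 10 µM indomethacin for 15 minutes and keep it present. Contract with 70 mM KCl, replacing equimolar sodium. You need both, since KCl removes hyperpolarization-dependent relaxation but leaves the prostanoid working.
3. Give 100 nM acetylcholine for one minute. Calculate 100 × pressure fall / KCl-induced pressure rise. If capsaicin and vehicle match within each age, use your original design.
4. If relaxation falls, give the NO donor SNAP at 300 nM for two minutes. Normal relaxation indicates an endothelial deficit. Reduced relaxation means you should troubleshoot the muscle or preparation.
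5. With an endothelial deficit, first try anandamide in phenylephrine-contracted beds with indomethacin plus 100 µM nitro-L-arginine, allowing the latter at least 45 minutes. At matched tone, subtract relaxation after capsaicin from relaxation after vehicle. Although this subtraction is unvalidated, a remaining difference supports a neural component. A vanishing difference is ambiguous, since nerves could act through NO.
6. Confirm without capsaicin. Apply 10% phenol in ethanol to the superior mesenteric artery of anesthetized rats for 20 minutes, and compare with age-matched saline shams seven days later. Phenol also damages sympathetic nerves, so pair it with 300 nM CGRP(8–37) in intact beds to test CGRP receptor involvement.

Wherever NO has fallen, report an age difference in "capsaicin-sensitive dilation," and assign it to sensory nerves once the independent experiments agree.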